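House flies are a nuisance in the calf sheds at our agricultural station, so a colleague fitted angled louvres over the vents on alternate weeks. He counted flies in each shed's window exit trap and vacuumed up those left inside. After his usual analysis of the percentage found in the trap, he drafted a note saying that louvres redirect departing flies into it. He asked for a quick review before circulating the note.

The note names a mechanism too early. Louvres might also admit fewer flies, and a smaller vacuumed count can raise the trapped percentage even while the trap's catch declines. He should calculate louvred-to-open ratios, with confidence intervals, for trapped, vacuumed and total flies per shed-day. Redirection becomes credible if more are trapped without the total shrinking. If the change lies in the vacuumed count, he should simply report fewer flies indoors. This caution comes from limited mosquito work with conflicting results between labs, so he must check whether it applies to his sheds.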